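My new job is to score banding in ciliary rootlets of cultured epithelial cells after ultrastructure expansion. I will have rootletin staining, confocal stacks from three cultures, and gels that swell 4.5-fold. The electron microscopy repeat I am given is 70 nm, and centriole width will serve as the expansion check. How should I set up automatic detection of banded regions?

Every indication of scale here comes from something other than my target. An expectation formed on one class of things makes another seem more similar than it is. Mouse drug tests built on normal marble burying fail this way in mothers with pups, who bury almost nothing to begin with.

Gel and centriole suggest a 315 nm repeat, but rootlets might stretch more or less. I cannot say which. Either way, a tight filter could label banded regions as smooth.

There is a concrete reason to check. *Trypanosoma brucei* corset microtubules end up about 300 nm apart, an apparent sixfold expansion, when gel, cell length and round axonemes indicate about 4.7-fold. Composition probably accounts for such differences within a cell. So I will take ten rootlets lying flat, search their Fourier spectra over about 250–630 nm, and widen that if a peak touches either limit. The right band should reproduce the banding by itself. Its mean and spread will define my detector's window.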